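When does a weak signal conceal a plentiful target? Cells displaying abundant HIV envelope protein can barely stain with antibodies against its receptor-binding site, because a nearby sugar chain shields that site. Antibodies directed elsewhere reveal the protein.

Likewise, in mouse eggs recovering from DNA damage without microtubules, a stain for breaks fades although damage persists. The disorganised chromosomes probably keep the labelling enzyme out. Both readouts depend on access as well as amount.

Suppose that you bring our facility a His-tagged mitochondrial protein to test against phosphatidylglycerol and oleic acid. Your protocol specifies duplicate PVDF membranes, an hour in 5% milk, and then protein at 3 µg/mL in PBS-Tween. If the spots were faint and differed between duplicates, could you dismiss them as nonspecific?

The lipid head groups correspond to the viral site and the DNA breaks, and milk protein is the probable obstruction. Pre-blocking can make real signals faint, erratic or invisible, so you might throw away a true interaction.

Unlike those obstructions, this one is added by you, and you can change when it arrives. We advise blocking and binding in one step. Make fresh 5% milk in PBS with 0.1% Tween 20, mix in your protein, and add the dried membrane without pre-blocking. Rock for 1.5 hours at room temperature. Include a solvent spot and a membrane probed with an unrelated His-tagged protein, and confirm any reproducible binding by liposome sedimentation.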